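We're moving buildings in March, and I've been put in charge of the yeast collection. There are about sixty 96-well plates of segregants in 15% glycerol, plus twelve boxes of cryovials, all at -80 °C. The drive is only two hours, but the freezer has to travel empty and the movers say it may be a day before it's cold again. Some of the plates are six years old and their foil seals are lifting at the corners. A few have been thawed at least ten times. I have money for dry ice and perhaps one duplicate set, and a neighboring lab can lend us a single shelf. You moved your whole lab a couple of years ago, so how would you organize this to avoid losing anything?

I'd make one fresh duplicate set now and have it on the neighbor's shelf before the move, provided their freezer is staying put. Sixty plates and twelve boxes may fit, so measure first. If space or money runs short, prioritize irreplaceable strains and the old, often thawed plates.

Thaw a few plates at a time, spin briefly before peeling the foil, and pin into YPD and onto agar. Grow for two days at 30 °C, add glycerol to 15%, mix and freeze under foil rated for -80 °C. Reseal the originals. Check the agar for gaps, rescue those wells by plating 10 to 20 µL, and check markers where seals had lifted. Scrape irreplaceable vials without thawing them and freeze fresh cultures.

Move the originals bagged and in order, in insulated chests with dry ice below and on top. Plan for three days at roughly 5 to 10 kg per chest per day, and check daily. Keep the chests vented and out of the passenger compartment. Better still, borrow space in a running freezer at the destination.

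Reload only after your freezer has held -80 °C overnight, and collect the duplicates once a sample of the originals has grown. Afterward, use one set for routine work and keep the other as an untouched archive, ideally in a separate freezer.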